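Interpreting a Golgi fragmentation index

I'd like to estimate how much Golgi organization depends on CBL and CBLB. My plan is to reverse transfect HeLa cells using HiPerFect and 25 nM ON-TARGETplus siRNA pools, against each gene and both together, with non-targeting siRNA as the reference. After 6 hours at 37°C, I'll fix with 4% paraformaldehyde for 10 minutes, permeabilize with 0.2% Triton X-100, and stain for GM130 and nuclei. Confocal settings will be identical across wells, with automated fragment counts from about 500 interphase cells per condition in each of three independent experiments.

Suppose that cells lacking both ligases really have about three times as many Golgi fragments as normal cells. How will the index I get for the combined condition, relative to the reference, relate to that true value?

The index can only reflect loss of the ligases if the proteins are gone when you fix, so the timing matters most. In a reverse transfection, the cells spend the first few hours attaching and taking up complexes, and the siRNA must then escape endosomes and load into RISC. The mRNAs may be falling by 6 hours, but existing CBL and CBLB protein still has to be degraded or diluted by division.

Could turnover be fast enough? Even if synthesis stopped at plating, removing 80% of the protein in 6 hours would require a half-life of about 2.6 hours. With an illustrative half-life of 10 hours and a 3-hour delay before complete silencing, roughly 80% would remain. Because the ligases overlap in function, both probably need substantial depletion, and the Golgi then needs time to reorganize.

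Recent plating also matters, since cells that are still spreading can have compact or unsettled Golgi that segment differently. Your reference shares this condition, so it is more likely to blur a difference than create one, and it is secondary to the lack of depletion.

I would expect your combined-to-reference ratio to be close to 1, far below the true value of about 3. You would be comparing cells that still contain most of both ligases with controls, so a flat result would say little about Golgi dependence on them. Fix at about 48 to 72 hours instead, seeding so that the cells remain subconfluent, and confirm loss of both proteins by immunoblot in parallel wells. With good double depletion the ratio should move towards 3, although residual protein and untransfected cells may keep it somewhat lower.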